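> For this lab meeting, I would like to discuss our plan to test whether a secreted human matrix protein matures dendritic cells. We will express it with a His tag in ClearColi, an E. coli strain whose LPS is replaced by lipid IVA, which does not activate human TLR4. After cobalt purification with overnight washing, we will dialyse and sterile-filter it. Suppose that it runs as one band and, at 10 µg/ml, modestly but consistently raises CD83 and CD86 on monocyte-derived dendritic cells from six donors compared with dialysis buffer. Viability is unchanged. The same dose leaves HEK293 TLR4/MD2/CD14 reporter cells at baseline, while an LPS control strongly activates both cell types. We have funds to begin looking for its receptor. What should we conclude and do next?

Let's start with what could be in that tube besides our protein. Ordinary endotoxin is the usual worry, but the strain doesn't make it, and the reporter stays quiet while responding to LPS. Lipid IVA could carry over, and it is known to antagonize human TLR4, so it might mask a little TLR4 activity. It would do that on dendritic cells too, though, so it hardly explains their maturation.

Could it be leached cobalt? Cobalt can stimulate human TLR4, but dialysis should remove most free metal, and again the reporter is silent. Buffer effects are controlled, and unchanged viability argues against dying cells providing the stimulus.

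But ClearColi is still E. coli. Changing its LPS leaves its lipoproteins and peptidoglycan in place. Lipoproteins stimulate TLR2 at nanograms per millilitre, and at our dose a contaminant of one part in a thousand is 10 ng/ml, which we wouldn't see beside a single band. Would overnight washing remove it? Not reliably, if it sticks to the protein, and matrix proteins are often sticky. Dialysis would retain such complexes, and a sterile filter would pass them.

Now, would any control notice? Dialysis buffer lacks whatever stayed inside the bag. And from what is known of these cells, monocyte-derived dendritic cells respond well through TLR2, whereas HEK293 cells have little or no functional TLR2 unless it is supplied. So a lipoprotein contaminant predicts modest maturation in all six donors, a silent reporter and a working LPS control. That is our entire result. We could even run a successful receptor search and end up finding the contaminant's receptor.

A mock bacterial purification sounds helpful, but a negative would be weak because our protein might be the carrier. Blocking TLR2 wouldn't separate contamination from a real TLR2 ligand either. Changing the source comes much closer.

I'd conclude only that this preparation raises maturation markers, with bacterial contamination a serious but unproven explanation. Let's hold the receptor money, make the protein in mammalian cells, and compare both preparations on the same donors. We start the search if the mammalian protein is active too.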